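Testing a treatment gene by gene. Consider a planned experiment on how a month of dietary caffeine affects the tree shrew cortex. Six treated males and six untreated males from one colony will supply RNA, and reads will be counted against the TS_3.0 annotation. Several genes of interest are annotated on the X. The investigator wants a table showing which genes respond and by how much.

Chromosome labels need checking when an analysis compares sexes or depends on linkage. TS_3.0 lists no Y, but part of its X is male-only, likely misassembled Y, and such analyses call for local female-to-male DNA depth first.

Here every animal is male, and the table makes no claim about location. Both groups carry the same sex chromosomes, so a gene filed under the wrong one cannot acquire a treatment difference from its label. Normalise the counts, test treated against untreated animals, correct for multiple testing, and report the responding genes as usual.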